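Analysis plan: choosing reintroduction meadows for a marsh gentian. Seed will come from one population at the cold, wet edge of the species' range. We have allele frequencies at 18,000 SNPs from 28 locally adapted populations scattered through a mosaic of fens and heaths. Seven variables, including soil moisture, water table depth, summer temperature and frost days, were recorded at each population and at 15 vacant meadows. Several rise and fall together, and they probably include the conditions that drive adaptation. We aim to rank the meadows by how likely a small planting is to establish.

The usual approach computes geometric genomic offset from one latent factor mixed model (LFMM) containing every variable, but 28 populations are too few to divide effects reliably among correlated predictors. The noisy coefficients can rank sites worse than plain environmental distance. We will therefore fit each variable separately, accepting some double-counting as the smaller likely error.

We will standardize the variables, apply that scaling to the meadows, and choose K latent factors from a genetic principal component analysis. Using all SNPs that pass quality and frequency filters, we will run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` in LEA for each variable k, where Y holds frequencies and X holds environments. The seven vectors will form the columns of B, with L rows for SNPs. Each meadow's offset is dᵀBᵀBd/L, including off-diagonal terms, where d holds its environmental differences from the source. The lowest offset ranks first.

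Because support comes only from simulations, we will compare rankings with squared Euclidean distance, refit without each population, and report disagreements as uncertainty.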